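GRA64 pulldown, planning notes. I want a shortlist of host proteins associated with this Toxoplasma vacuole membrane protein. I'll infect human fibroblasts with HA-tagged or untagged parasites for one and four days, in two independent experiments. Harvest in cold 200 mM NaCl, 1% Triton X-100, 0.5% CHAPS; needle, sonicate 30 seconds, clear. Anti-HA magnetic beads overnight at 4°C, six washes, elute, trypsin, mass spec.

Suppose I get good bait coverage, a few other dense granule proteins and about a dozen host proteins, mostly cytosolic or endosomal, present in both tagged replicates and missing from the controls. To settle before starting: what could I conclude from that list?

Your untagged infection accounts for proteins that stick to the beads or antibody, including those induced by infection. What it cannot reveal is binding that depends on GRA64 but begins after lysis, when compartments mix and have all night to interact. Such binding could reproduce in both experiments.

To undermine the shortlist, though, that would have to explain most of your hits. Dilution into lysate, 200 mM salt and six washes all work against weak chance associations. More tellingly, the vacuole membrane faces host cytosol, so cytosolic proteins and those on the outer face of endosomes are plausible neighbours for an exposed part of GRA64. A list dominated by nuclear, mitochondrial matrix or ER luminal proteins would be much more suspicious. Individual hits could still have bound in the tube, particularly any that normally live inside endosomes, but there is little reason to think this dominates.

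The other consideration is that proteins can be recovered through an intermediate partner or a shared patch of incompletely dissolved membrane. Triton, CHAPS and sonication make large fragments less likely, and a dozen host proteins with a few dense granule proteins does not look like wholesale recovery of vacuole membrane. Indirect association through a complex is quite likely, however, and is still useful for your purpose.

You could conclude that these host proteins reproducibly and specifically co-purify with GRA64 from infected cells, which gives you the shortlist you want. It would not establish direct binding, contact in living cells or function. I would go ahead as planned, comparing each time point with its own control and prioritising hits with several unique peptides or membership of a shared complex. For the best few, look for recruitment to the vacuole by microscopy or use proximity labelling in intact cells.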